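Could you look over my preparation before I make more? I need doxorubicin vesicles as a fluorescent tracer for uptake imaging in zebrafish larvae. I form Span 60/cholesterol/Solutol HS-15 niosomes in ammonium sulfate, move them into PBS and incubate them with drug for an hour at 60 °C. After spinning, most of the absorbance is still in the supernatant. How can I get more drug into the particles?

Your 60 °C incubation suits liposomes, but these niosomes admit doxorubicin unheated, and heat apparently drains the gradient that holds it inside. Exchange fresh vesicles into 0.1 M Tris, pH 9.0, just before adding drug, then leave them in the dark at room temperature for about an hour. Expect 55–70% entrapment, roughly twice what unheated PBS gives. The evidence is limited, so check against your current recipe. Include vesicles with Tris on both sides, because some uptake needs no gradient, and spin drug without vesicles to rule out precipitation.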